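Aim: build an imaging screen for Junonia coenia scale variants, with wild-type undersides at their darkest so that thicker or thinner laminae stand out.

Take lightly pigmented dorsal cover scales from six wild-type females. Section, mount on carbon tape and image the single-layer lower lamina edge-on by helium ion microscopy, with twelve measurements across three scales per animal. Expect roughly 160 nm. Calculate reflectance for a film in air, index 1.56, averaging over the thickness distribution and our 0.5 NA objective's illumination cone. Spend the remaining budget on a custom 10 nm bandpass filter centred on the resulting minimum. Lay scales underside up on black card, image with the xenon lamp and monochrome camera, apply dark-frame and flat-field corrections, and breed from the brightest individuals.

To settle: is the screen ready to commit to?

The camera will collect all the light a scale returns within the passband, whichever structure sent it back. For the lamina alone, a thickness of 160 nm and an index of 1.56 put the minimum near 500 nm, shifting to roughly 485 nm over the illumination cone. Both thicker and thinner films would brighten there, which suits the aim. Angular spread and thickness variation are already modelled, and the image corrections handle uneven illumination.

But a scale is more than its lower lamina. At the minimum, that film transmits nearly everything, so light reaches the ridges and cross-ribs behind it, and some scatters back. Black card absorbs light passing right through, but cannot remove that return. Heavy pigment would suppress it, whereas these scales are lightly pigmented. What remains of the pigment also absorbs more towards the blue, sloping the background and potentially moving the darkest wavelength away from the calculated one.

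The size of the wanted signal makes this matter. I estimate, roughly, that a 10 nm thickness change adds under one percentage point of reflectance, which backscatter could easily rival. If every butterfly had identical laminae, I would still expect some to look brightest because they had paler pigment or denser ridges. Breeding from them could select the wrong trait.

The calculation is also sensitive to systematic error. A five percent bias from an oblique section or the assumed index moves the prediction by roughly 25 nm, which repeated measurements would not remove. Wild type would then sit on a slope, and some real variants would become darker.

I am fairly confident that committing now risks buying the wrong filter, so I would make two changes. First, measure underside spectra of intact wild-type scales through the same objective, and choose the filter from the observed minimum. Second, check that bright candidates have a shifted spectral minimum, rather than simply a raised background, before breeding from them.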